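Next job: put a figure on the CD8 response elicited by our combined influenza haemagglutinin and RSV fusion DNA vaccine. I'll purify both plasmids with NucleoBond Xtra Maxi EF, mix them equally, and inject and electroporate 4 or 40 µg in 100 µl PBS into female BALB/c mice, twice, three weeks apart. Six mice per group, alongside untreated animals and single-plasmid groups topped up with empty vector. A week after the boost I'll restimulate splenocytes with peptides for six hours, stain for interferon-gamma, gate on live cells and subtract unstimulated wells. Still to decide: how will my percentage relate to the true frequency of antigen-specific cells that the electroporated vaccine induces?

The stain responds to interferon-gamma held inside a cell at fixation. To be counted, a vaccine-induced cell must be in the spleen, recognise a supplied peptide, make the cytokine within six hours and retain it. Retention requires brefeldin A or monensin, a standard part of intracellular staining that is presumably intended here.

Other cells could give the same signal. Plasmid DNA and electroporation provoke inflammation, and NK cells and bystander T cells can make interferon-gamma. However, the DNA is essentially endotoxin-free, the injury is local and a week has passed. A CD3 and CD8 gate excludes NK cells, while subtraction removes spontaneous production. Background is typically around 0.1% of CD8 cells or less, against a plausible response of roughly one to several percent, so it would matter only for a very weak response. If the vaccine induced nothing, stimulated and unstimulated wells would match. Each single-plasmid group, tested with the other antigen's peptides, checks this at the same DNA load.

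Hidden cells matter more. Some specific cells make too little interferon-gamma, die during handling or recognise epitopes that were not supplied. Recently boosted CD8 effectors are generally good producers, and BALB/c responses to these antigens focus on a few dominant epitopes, so sequence-matched peptides covering those should capture much of the response.

The percentage should therefore track the true splenic frequency while underestimating it, plausibly by up to roughly twofold for the epitopes tested, although an exact factor would need tetramer staining. The plan is sound for comparing doses and formulations. The result should be reported for each antigen as the percentage of live splenic CD8 T cells making peptide-specific interferon-gamma seven days after the boost.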